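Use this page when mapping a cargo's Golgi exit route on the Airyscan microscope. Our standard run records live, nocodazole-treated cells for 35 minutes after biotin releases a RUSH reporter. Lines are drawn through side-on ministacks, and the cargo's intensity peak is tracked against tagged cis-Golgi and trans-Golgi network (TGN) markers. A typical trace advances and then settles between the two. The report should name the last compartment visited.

A line-scan peak can mislead just as a centre of mass does. Unresolved cis and TGN pools blur into an intermediate maximum, so a settled trace cannot establish TGN bypass.

1. Record for an hour or longer, ending once the ER has cleared and while stacks are still visible. Biotin release is effectively irreversible, and continuing arrivals probably hold the peak back.
2. Compare profile widths and include a trans-Golgi reference. Broadening hints at mixed pools, while movement past the reference indicates onward transport.
3. Fix a parallel dish during the plateau for immunogold electron microscopy. Score at least 16 stacks by compartment, since separate first-cisterna and TGN peaks reveal what the optics blended.
4. Follow a soluble furin-site reporter by immunoblot. Finding only cleaved product in medium, while cells hold mainly precursor, suggests that exported molecules met this largely TGN-resident protease.
5. Report TGN passage only if imaging, gold and cleavage concur. Experience elsewhere is inconsistent, so repeat these checks for each new cargo or cell type.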